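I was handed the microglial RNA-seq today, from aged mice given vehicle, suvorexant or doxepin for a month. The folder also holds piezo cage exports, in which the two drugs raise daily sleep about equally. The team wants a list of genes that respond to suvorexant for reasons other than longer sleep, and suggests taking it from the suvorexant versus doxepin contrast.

That contrast only cancels duration if both groups really slept equally. The cages read stillness and regular breathing, which an awake mouse on doxepin can also show. Its gain could be the more inflated one, leaving ordinary sleep-responsive genes on my list.

I'll request EEG/EMG in comparable mice under all three treatments, dosed as before. I need confidence intervals on the between-drug differences in total and NREM sleep that exclude any substantial share of the gain. Meanwhile, I can compute the contrast, but I can't label any gene independent of sleep duration.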